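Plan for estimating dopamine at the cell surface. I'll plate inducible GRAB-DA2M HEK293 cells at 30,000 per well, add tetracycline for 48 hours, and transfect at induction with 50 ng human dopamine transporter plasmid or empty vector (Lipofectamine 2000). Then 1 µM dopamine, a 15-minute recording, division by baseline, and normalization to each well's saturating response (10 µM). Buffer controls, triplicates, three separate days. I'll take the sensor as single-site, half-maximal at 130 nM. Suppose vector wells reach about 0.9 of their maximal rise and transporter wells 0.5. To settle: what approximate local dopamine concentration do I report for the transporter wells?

Let's start with the calibration. For a single site, the fractional response is C/(C + 130 nM), so 1 µM should give 0.88. Our vector wells match that. Running it backwards, a response of 0.5 gives 130 nM, provided the normalization and averaging are fair.

Could the transporter lower surface sensor expression and imitate uptake? It could shrink the raw signal, but it would shrink the responses to 1 and 10 µM together. We divide one by the other in the same well, so that cancels.

Does 10 µM still saturate when cells are removing dopamine? The transporter's Km is in the low micromolar range, so uptake starts to saturate too, and we would roughly expect a couple of micromolar or more at the surface. That gives about 95% occupancy or better, moving our estimate only to around 120 nM.

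We should also consider that transient transfection leaves some cells without transporter. If each cell had its own dopamine pool, 0.5 could be an average of nearly empty and nearly saturated sensors, and converting it would mislead. However, these cultures should be near confluence, and dopamine diffuses across a cell's width in under a second. Over minutes, uptake depletes a shared unstirred layer much thicker than the cell spacing, so untransfected neighbours see depletion too. Some unevenness will remain, but even an equal mixture of responses at 0.3 and 0.7 implies a mean of about 180 nM. A much larger error would need large untransfected patches or strongly isolated spaces between cells, which imaging would reveal.

So we report roughly 130 nM, about seven- to eightfold below the applied 1 µM. We should describe it as an effective, well-averaged surface concentration based on the assumed calibration, and state the time point at which we read it.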